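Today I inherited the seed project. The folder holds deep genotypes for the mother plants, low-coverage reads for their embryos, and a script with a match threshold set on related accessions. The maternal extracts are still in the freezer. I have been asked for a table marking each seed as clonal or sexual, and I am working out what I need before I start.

A clone can only be expected to match its mother as well as her own DNA does at that depth, and this baseline varies with genotype. The script could therefore mistake one mother's noise for paternal alleles, even with ploidy, coverage and kit unchanged. I will make one to three libraries per extract and sequence them like the embryos, because downsampling cannot show library variation. I will inspect each mother's scores before pooling, and give low groups their own fifth-percentile cutoffs. Any family that fails throughout stays blank in my table until I can compare it with its mother's replicates.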